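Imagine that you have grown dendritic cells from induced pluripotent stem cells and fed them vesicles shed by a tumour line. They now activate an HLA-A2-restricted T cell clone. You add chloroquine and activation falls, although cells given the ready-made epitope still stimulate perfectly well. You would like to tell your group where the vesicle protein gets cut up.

Your signal arises when processed peptide meets T cells on MHC-I, so losing either component weakens it. On monocyte-derived cells, limited evidence suggests that 25 µM chloroquine lowers HLA-A2 within three hours, unnoticed by ready-made epitope controls. Therefore, stain your own cells after identical treatment and divide drug by vehicle fluorescence, subtracting background first. A drop means that you cannot single out endosomal processing. Then test proteasome and cathepsin inhibitors that spare HLA-A2, both with and without LPS accompanying the vesicles. Give two answers, because TLR4 stimulation can make presentation proteasome-dependent.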